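A control that does some of the treatment's work makes the treatment look weak.

Mouse infection experiments offer an example. Poorly soluble drugs are often injected in DMSO and polyethylene glycol, solvents that can themselves curb bacteria and inflammation. Mice given solvent alone are then already partly treated, and the drug's advantage shrinks. It takes a saline group to reveal this.

In any field, therefore, ask what is being done to the controls.

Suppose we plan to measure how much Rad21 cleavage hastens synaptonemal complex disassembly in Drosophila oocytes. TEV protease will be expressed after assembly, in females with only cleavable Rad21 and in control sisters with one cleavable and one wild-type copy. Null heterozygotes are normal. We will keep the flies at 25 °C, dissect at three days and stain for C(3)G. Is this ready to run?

The controls receive part of the intervention, and whatever it does to them will be subtracted from the result. Like the solvent-treated mice, these sisters may be partway to the full response. A null heterozygote builds with subunits that last, whereas they build with some that are later cut. Possibly each attachment needs several intact cohesins, though this is unproven.

Destroying one allele's product can destabilise an assembled structure even when one gene copy normally suffices, and could hide about half the effect here. Results differ between laboratories, so check your stocks with this revised design.

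1. Take the baseline from siblings with the same Rad21 genotype but no protease.
2. Score induced cleavable/+ females as a partial-loss group.
3. Confirm normal assembly, and that uninduced null/+ females and wild-type females expressing protease match the baseline.
4. Record the stage at which only C(3)G dots remain on chromatin in about 30 ovarioles per genotype, and compare each group with its uninduced control by Mann-Whitney test.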